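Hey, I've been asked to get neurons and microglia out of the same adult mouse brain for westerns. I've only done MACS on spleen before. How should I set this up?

I'd dissociate once, pull out microglia with CD11b beads, then deplete the remaining non-neuronal cells from the flow-through. Unlike spleen, adult brain needs enzymes, myelin removal and very gentle pipetting. Allow four to five hours.

- Perfuse with cold PBS and use Miltenyi's Adult Brain Dissociation Kit, one brain per C tube, on the heated gentleMACS (37C_ABDK_01).
- Strain at 70 µm, then remove debris and red cells.
- For up to ten million cells, add 10 µL CD11b MicroBeads to 90 µL cells in PBS with 0.5% BSA. Refrigerate for 15 minutes, wash, run an LS column and elute the microglia.
- Pellet the flow-through, label with the mouse Neuron Isolation Kit and collect the unlabeled neurons from a fresh column.
- Wash both fractions in plain PBS, since BSA distorts protein assays, and lyse in 30 to 50 µL RIPA with inhibitors.

Expect a few hundred thousand microglia, enough for only a few lanes, and possibly far fewer neurons. Neuron yield and purity vary between labs, so practice on a spare brain, counting cells and blotting input and fractions for NeuN, Iba1, GFAP, Olig2 and claudin-5. Pool mice if protein is short.

The kit alone may suffice, but poorly labeled cells pass through with the neurons. If endothelium (claudin-5) persists, try 10 µL CD31 MicroBeads alongside the anti-biotin beads. If oligodendrocytes (Olig2) persist, try anti-O4 depletion before the kit.

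Splitting the suspension between the two isolations is faster but halves each yield. Neurons lose most of their processes, so use synaptosomes for synaptic targets. Digestion can also clip surface proteins.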